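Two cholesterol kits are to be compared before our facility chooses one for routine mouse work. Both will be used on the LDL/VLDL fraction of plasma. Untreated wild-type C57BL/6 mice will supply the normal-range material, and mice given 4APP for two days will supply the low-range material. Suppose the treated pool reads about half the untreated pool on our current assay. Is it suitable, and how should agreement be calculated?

Accept the pool on its lowered cholesterol. Each reading equals true cholesterol plus kit bias plus noise. Subtracting paired readings cancels the true value, so the mean of A − B estimates the bias between kits.

Oxidized LDL, by contrast, equals LDL concentration times oxidation per unit. In these mice, 4APP roughly halves the first factor while nearly doubling the second in isolated LDL, so cholesterol cannot prove oxidized LDL depletion. Here, however, cholesterol itself is the quantity wanted. Split each pool, run replicates with both kits, and report the differences.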